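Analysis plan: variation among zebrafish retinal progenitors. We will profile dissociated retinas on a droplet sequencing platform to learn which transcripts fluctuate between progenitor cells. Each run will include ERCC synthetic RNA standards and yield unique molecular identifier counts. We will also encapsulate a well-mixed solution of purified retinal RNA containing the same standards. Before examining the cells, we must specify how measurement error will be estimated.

We will estimate error from the retinal transcripts in the solution run, adjusted for droplet totals. In some droplet controls of this design, native transcripts have nearly Poisson noise, with variance equal to the mean, while ERCC standards scatter more. Should zebrafish RNA behave likewise, calibrating on standards would conceal real fluctuations. Because laboratories disagree, we will check as follows.

1. We will sum zebrafish counts, N_i, in each of n droplets, since uneven totals inflate raw variance.
2. From each transcript's or standard's counts k_i, we will obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. We will compare V/M between the two classes at similar mean counts, μ.

Transcript ratios around 1 will justify V = M, with standards retained only if they agree. Clearly larger ratios will require fitting V/M = 1 + φμ to transcripts only, where φ captures the surplus.

A reviewer may ask, "Is it understood why the standards would scatter more?" The reason has not been pinned down. We will exclude them whenever our control shows that they do.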